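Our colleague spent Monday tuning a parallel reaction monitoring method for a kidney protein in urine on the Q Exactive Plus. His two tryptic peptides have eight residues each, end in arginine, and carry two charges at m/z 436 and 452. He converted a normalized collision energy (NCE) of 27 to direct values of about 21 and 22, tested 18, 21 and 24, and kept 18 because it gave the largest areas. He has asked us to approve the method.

The search should be extended downward before approval. It shows only that 18 beats two higher settings. For short, doubly charged, arginine-terminated peptides of this mass, the best direct energy on this instrument is usually 10-12, about half what the conversion suggests. They probably need so little energy to cleave that much of the useful fragment signal is already lost at 18.

He should restart at the instrument's floor of 10 and raise the energy by 2 each run until the response clearly weakens. Plots of about ten leading fragments and their total will show where to stop. We should accept a steadily descending plot, provided he notes that its maximum sits at the instrument limit and the real optimum could lie below it.

He should then inspect urine digest for interference, choose a clean quantifier, and set the energy by that fragment while preserving enough qualifier signal for ion ratios. The suggested range has limited support and occasional exceptions, so approval should rest on triplicate injections alongside NCE 27.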